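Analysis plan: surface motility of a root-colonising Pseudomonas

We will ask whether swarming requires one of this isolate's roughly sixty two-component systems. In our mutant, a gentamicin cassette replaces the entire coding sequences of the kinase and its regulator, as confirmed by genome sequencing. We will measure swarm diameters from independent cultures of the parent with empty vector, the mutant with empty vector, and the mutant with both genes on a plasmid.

A knockout's phenotype can reflect what remains in the cell as well as what was removed. Disrupting half of a kinase–regulator pair can leave the other protein unpartnered, and complementation corrects both changes together. In a Burkholderia with many such systems, this kind of single disruption makes one pair look necessary for swarming, although a strain disrupted in both genes swarms well.

Our replacement removes both coding sequences, so neither protein can be made. The mutant already represents loss of the whole system, and no further knockout is needed. Rescue with the two genes will check that the defect comes from their loss rather than from the cassette or a mutation elsewhere.

We will therefore run the standard comparison. We will maintain plasmid selection, read plates before the parent reaches the edge, and report differences in mean diameter with confidence intervals, counting each culture as one replicate. If the mutant is impaired and the two genes restore spreading, we will conclude that swarming requires the system on this medium.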